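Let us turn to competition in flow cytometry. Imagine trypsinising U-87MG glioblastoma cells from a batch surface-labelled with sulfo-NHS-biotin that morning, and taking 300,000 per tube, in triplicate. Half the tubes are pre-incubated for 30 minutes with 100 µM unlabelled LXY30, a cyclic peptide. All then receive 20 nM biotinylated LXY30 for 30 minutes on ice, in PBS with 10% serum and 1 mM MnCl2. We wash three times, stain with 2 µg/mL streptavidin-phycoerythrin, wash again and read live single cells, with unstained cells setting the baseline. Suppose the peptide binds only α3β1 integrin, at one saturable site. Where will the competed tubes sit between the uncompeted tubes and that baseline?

My first thought is that 100 µM competitor, a 5,000-fold excess over the probe, should displace nearly all the biotinylated LXY30 from a single saturable site. But streptavidin-phycoerythrin detects any accessible biotin, and these cells had biotin covalently attached to their surface proteins that morning. Unlabelled peptide cannot compete that away.

Could it be gone by the time I stain? Trypsin will clip some labelled proteins, and a few hours of internalisation will remove more, but much of the surface protein survives both, as the integrin itself must for this assay to work. As a rough estimate, ordinary surface labelling attaches ten million or more biotins per cell, against perhaps a few hundred thousand to a million integrin sites, only some of them occupied at 20 nM. Even after losing 90% of the label, I would have a background comparable to or larger than the peptide signal. The stain may also become limiting. In 100 µL, 2 µg/mL provides roughly a million conjugates per cell, which the covalent biotin could largely consume, further shrinking any difference.

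I also wonder about streptavidin-phycoerythrin sticking nonspecifically. On washed, live cells that usually adds little above autofluorescence, and it would be trivial beside its specific binding to the attached biotin. The unstained baseline accounts for neither, since those cells never see streptavidin.

So I expect the competed tubes to sit close to the uncompeted ones, possibly indistinguishable from them, with both far above baseline. That would look like nonspecific peptide binding even though competition at α3β1 had worked. A tube given streptavidin-phycoerythrin without peptide should be almost as bright and would confirm the cause. I would repeat with cells that were never biotinylated, where competed tubes should fall near the streptavidin-only control, or use directly fluorescent LXY30 if I had to keep this batch.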